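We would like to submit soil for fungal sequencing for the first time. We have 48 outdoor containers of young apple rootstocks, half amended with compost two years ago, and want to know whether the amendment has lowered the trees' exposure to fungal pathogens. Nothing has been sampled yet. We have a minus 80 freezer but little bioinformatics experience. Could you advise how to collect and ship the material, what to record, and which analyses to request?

I would sample all 48 containers on one day and request ITS2 amplicon sequencing at about 50,000 paired reads each.

Pool five cores per container, 15 cm deep, cleaning the corer with bleach and rinsing between containers. Mix, freeze two 10 g portions at minus 80 that day, and ship one overnight on dry ice. Record treatment, rootstock, position, watering, fungicides, pH, growth, root health and the cover of any moss or weeds.

Ask for extraction in randomised order, blanks, a mock community, raw reads, an ASV table with UNITE taxonomy, FungalTraits annotations and a treatment comparison. Parasites of moss and weeds also count as "plant pathogens", so request that comparison with and without specialists on other hosts.

Have known apple pathogens, such as Ilyonectria and Rhizoctonia, reported separately. Compost can lower their share simply by adding decomposers, so confirm differences by qPCR. Include Phytophthora and Pythium assays, since fungal primers largely miss them.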